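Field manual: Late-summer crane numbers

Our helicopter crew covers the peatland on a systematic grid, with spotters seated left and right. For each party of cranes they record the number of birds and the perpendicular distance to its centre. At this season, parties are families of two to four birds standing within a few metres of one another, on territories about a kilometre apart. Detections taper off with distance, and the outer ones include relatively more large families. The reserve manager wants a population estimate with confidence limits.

Most analysts would begin by fitting a detection function with family size as a covariate, and for these cranes that is correct.

1. Confirm that groups have natural boundaries. The standard fit misleads when spotters carve a loose aggregation into several records nearby but enter it once at long range. Total animals per distance band can then be flat, calling for a plain strip count. Birds a few metres apart, with the next family a kilometre off, make the same group from any viewpoint, so that concern does not apply.

2. Reconcile the two spotters' sheets by time and position. A family directly beneath the helicopter should appear only once.

3. Draw a histogram of distances and drop roughly the farthest 5% of records, calling the cutoff w. Stray outlying observations add little information and can distort the curve. Look also for a dip at zero, which could mean that birds moved before being recorded.

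4. Try half-normal and hazard-rate models, with and without family size. Consider spotter, light and vegetation height too, because these affect visibility and can differ between years. Select by AIC and check goodness of fit.

5. Divide each family's bird count by its fitted probability of detection within w, and add the results. Divide that sum by 2wL, where L is the length flown on survey, to get density. Multiply by the peatland's area to get abundance. The upward correction is warranted because small, distant families really were overlooked.

6. Obtain confidence limits by resampling grid lines with replacement and repeating the fit and calculation. This captures both uneven crane distribution and uncertainty in the curve.

7. Tell the manager that the figure assumes every family on the line was seen and fully counted. Birds hidden in tall cover will make it low unless that loss is measured separately.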